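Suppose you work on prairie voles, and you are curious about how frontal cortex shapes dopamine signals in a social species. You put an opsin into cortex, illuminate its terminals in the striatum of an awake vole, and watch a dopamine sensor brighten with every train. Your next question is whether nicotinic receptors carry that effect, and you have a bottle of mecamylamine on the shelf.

Put the drug where the light goes. In mice, a systemic injection can blunt sensory dopamine yet miss optogenetically driven release, even at 10 mg/kg, while local delivery removes over half of that release. So implant an optofluid cannula, a fiber with a drug channel. Record, infuse 0.6 µL at 2 µg/µL over ten minutes, and record again. Divide the second peak by the first, and compare with saline in the same animal. Those are tentative mouse settings, so pilot them in voles and check that evoked acetylcholine survives.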